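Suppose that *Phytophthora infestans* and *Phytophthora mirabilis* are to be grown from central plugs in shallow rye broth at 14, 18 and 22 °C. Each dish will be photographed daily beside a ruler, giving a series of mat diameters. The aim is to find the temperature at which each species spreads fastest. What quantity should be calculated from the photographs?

A mat widens as hyphae extend at its margin. If that margin advances at a steady speed v, the radius gains v × Δt during an interval Δt. The diameter D gains that distance on both sides, so

v = (D₂ − D₁) / [2 × (t₂ − t₁)].

With several photographs, v is therefore half the slope of diameter against time.

Nothing in this derivation assumes that a spreading mat is well fed. That assumption causes trouble when tissue is harvested to compare metabolism or gene expression, since these species keep growing after using nearly all the free amino acids in shallow rye broth, at around 80% coverage. Such work needs a spent-broth measurement for each culture. Here, expansion is itself the quantity sought, and diameter measures it directly.

Average two perpendicular diameters per photograph. Fit a line for each dish over the straight part of its curve, after any lag and before the mat meets the wall. Halve the slopes, average the replicates, and report the tested temperature with the highest rate for each species.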